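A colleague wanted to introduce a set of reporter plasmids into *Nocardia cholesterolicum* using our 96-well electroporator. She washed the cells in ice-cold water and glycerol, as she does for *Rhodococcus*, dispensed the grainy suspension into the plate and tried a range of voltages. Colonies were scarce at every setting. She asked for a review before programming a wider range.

Test the wash temperature first. The graininess suggests clumping, which cold washes can provoke in this organism even though they suit a relative. Clumps probably shield cells from DNA, in a well just as in a cuvette. Split one culture, and wash half cold and half at room temperature, three times in water and once in 10% glycerol. Match the densities, chill both finished suspensions equally and pulse identically. Compare microscopic clumping and transformants per microgram. Evidence is limited to one strain, so repeat with fresh cultures, and let dispersion guide your choice.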